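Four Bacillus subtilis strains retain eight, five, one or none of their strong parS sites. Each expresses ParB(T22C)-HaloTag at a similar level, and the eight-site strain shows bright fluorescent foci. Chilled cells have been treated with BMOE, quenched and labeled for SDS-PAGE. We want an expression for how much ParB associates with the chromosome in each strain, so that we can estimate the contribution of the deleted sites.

A cross-link records a protein's present conformation, whatever states it passed through earlier. Let b be the chromosome-associated fraction, p and q the probabilities of a closed N-gate on and off DNA, and e the cross-linking efficiency. Above background, the dimer fraction is

D = e[bp + (1 − b)q] = eq + e(p − q)b.

Thus D tracks b only if p substantially exceeds q. With normal hydrolysis, much of the localized ParB is apparently open, so both are small and D stays near background even with eight sites. E78Q raises both, because it closes largely without parS. The intercept grows while the slope remains shallow, so neither allele lets us recover b.

We therefore need a signal that follows association in either conformation. Perform anti-ParB ChIP-qPCR on hydrolysis-proficient, preferably untagged strains. Calculate R = immunoprecipitated DNA/input DNA at each site, its flanks and a distant locus, then subtract R for the parS-free strain. For totals, sum background-subtracted, spike-in-normalized ChIP-seq signal over each complete enriched region. This gives relative occupancy, which we check against the fraction of fluorescence in foci.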